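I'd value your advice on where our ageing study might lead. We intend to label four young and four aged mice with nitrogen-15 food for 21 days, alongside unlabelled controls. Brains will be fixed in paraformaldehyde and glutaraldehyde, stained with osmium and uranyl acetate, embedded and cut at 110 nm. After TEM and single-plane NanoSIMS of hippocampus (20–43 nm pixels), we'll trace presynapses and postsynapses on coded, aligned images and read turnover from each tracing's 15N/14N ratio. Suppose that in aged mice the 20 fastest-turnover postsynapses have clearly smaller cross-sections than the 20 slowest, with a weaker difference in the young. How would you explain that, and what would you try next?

I'd favour a real link between size and stability. Small postsynapses tend to be newer or more frequently remodelled, while large ones persist and retain older protein. Ageing may widen that divide, with large synapses renewing especially slowly.

My first hesitation is that small tracings yield fewer ions, so their ratios are noisier, and you're selecting extremes. Could that create the pattern? Counting noise would put small profiles among both the fastest and the slowest, so it wouldn't readily separate those groups by size. Three weeks of labelling should also put enrichment far above the natural 0.37%, and a profile 300 nm across covers roughly 40 to 200 pixels. Likewise, a single section sometimes clips the edge of a large spine, but that should mostly blur a size relationship, and it happens at both ages. I'd keep the biological reading.

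Next, I'd plot enrichment against area for every postsynapse and test the age-by-size interaction, treating the mouse as the replicate. That would show whether aged large synapses have slowed or small ones have accelerated. I'd also ask whether each presynaptic partner follows suit. Then I'd use serial sections to relate turnover to spine volume and postsynaptic density area, and run a pulse-chase. If large aged synapses really hold on to their protein, they should keep their nitrogen-15 longest once the mice return to normal food.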